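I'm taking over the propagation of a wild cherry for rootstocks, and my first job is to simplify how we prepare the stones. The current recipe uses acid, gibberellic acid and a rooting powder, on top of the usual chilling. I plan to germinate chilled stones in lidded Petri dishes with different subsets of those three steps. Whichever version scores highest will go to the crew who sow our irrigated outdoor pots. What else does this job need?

Picking the dish winner is the usual approach, but it measures success somewhere we never grow trees. With stony seed, rankings can reverse in watered soil, and steps that look harmful in dishes can belong to the best outdoor recipe. I don't know whether this cherry behaves that way. So I'll split the lot we intend to sow and start untreated stones, the simpler recipes and the full recipe together in dishes and our outdoor pots, about 70 per group. I'll drop a step only if emergence in the pots holds up without it.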